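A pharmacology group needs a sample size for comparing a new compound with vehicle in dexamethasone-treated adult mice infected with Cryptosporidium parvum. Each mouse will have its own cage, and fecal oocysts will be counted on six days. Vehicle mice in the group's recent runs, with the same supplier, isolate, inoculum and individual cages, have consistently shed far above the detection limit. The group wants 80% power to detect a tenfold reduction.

These controls already shed reliably while living alone. Single housing can weaken infection in this model until controls approach the detection limit, which is the reason for preferring cages of four. Here the group's own records exclude that problem, so the ordinary calculation applies.

Oocyst output varies multiplicatively between animals, so summarize each mouse as y = log10(mean count + 1), retaining any zeros. Its six samples yield one observation.

Let σ be the standard deviation of y, estimated from those recent controls. With n separately caged, individually randomized mice per arm, each arm's mean has variance σ²/n. Their difference therefore has variance 2σ²/n.

For a two-sided 5% test with 80% power, the true difference Δ must equal 1.96 + 0.84 standard errors. Solving gives

n = 2(2.80)²σ²/Δ² ≈ 15.7σ²/Δ².

A tenfold reduction makes Δ approximately 1. The clustering multiplier, 1 + (m − 1)ρ for m cagemates with correlation ρ, equals 1 because m is 1.

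Round up, add a mouse or two per arm for the small-sample t test, and proceed with individual cages.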